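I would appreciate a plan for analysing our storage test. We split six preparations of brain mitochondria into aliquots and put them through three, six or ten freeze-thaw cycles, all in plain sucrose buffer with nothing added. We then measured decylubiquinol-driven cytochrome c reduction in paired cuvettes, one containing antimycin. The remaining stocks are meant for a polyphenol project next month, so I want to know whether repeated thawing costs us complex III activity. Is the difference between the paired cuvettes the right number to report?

Subtract each aliquot's antimycin rate from its total rate, and use that difference as its complex III activity. Take both rates from the initial, linear part of the traces, and normalize them to protein.

The calculation assumes that background electron transfer runs equally fast whether the enzyme is working or blocked. A redox-active additive, such as a polyphenol, can break that assumption and shrink the difference by raising the blocked rate alone. In that setting you would have to establish which rate moved before claiming inhibition. Your aliquots all contain the same plain buffer and differ only in how often they were thawed, so there is no added compound to cause this problem.

Within each preparation, calculate the change in activity from the aliquot thawed three times. Plot activity against cycle number, joining points from the same preparation, and report the mean changes with confidence intervals across the six preparations. A clear decline can be reported as activity lost through repeated thawing, and would be a reason to store smaller aliquots.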